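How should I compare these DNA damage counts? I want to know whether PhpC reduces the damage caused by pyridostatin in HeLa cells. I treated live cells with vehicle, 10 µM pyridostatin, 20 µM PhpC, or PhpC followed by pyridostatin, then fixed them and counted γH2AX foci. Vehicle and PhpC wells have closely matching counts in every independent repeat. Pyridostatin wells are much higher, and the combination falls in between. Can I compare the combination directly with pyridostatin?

Best answer: A hasty result based on pooled nuclei would overstate your certainty, because cells from one culture are not independent replicates. The comparison you propose is sound.

It would mislead if PhpC raised the readout by itself. That can happen when G-quadruplex foci are stained with azMultiTASQ in pre-extracted, fixed cells, where the higher baseline can hide a weakened ligand response. Each response must then be measured over its own background. Your γH2AX counts are the same with PhpC as with vehicle, so both pyridostatin groups already start from the same level.

Go ahead as planned. Keep the detection threshold fixed within each repeat and calculate mean foci per nucleus for each condition. Divide the combination mean by the pyridostatin mean, then test the logs of those ratios against zero across repeats. Report the geometric mean ratio with its confidence interval, and show both controls. A ratio reliably below one supports the conclusion that PhpC reduces the damage signal induced by pyridostatin.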